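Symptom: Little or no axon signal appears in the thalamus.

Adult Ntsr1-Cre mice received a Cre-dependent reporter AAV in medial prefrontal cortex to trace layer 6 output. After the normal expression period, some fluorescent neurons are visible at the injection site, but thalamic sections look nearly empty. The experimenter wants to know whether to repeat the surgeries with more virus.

The prefrontal location is the clue, because labs obtain different populations there. GN220 can label a few layer 5a neurons that densely innervate accumbens, leaving layer 6 empty. A line listed as GN209 labels mostly layer 6 corticothalamic neurons. Founder line remains an untested explanation, so examine your tissue before reinjecting.

Confirm your line, immunostain the reporter, and count cells, since sparse labeling can leave the thalamus blank. Counterstain to locate layer 5a between the calbindin and Ctip2 bands. Image accumbens alongside thalamus. Layer 5a cells with dense accumbens axons indicate that the injection worked.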